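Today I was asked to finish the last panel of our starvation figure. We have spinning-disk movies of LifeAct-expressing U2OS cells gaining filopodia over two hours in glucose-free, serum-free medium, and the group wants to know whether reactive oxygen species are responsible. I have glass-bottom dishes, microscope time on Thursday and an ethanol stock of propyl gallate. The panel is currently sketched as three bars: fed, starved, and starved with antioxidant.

Those three bars cannot settle it. I should expect 20 µM propyl gallate to raise the starved count while leaving length and fed cells alone. Its likely action is to dismutate external superoxide into H₂O₂, giving the cells more of their signal. I need to take away the H₂O₂ itself.

My priority is therefore a starved dish containing 60 µg/mL catalase, beside one without enzyme and one with heat-inactivated enzyme. Next comes complete medium with and without 0.2 mm-filtered stocks omitted from the design; the only addition there is 0.2 mM H₂O₂. Propyl gallate goes into three further dishes: fed, starved, and starved plus catalase. Everything gets two hours, matched ethanol and no antioxidant antifade.

For every independent repeat, I'll use mean counts to compute (starved − starved with catalase) / (starved − fed), keeping lengths separate. A value near one, with peroxide inducing filopodia in fed cells, would point to extracellular H₂O₂. I'll be more confident if catalase also wipes out the propyl gallate increase. That increase is thinly documented, so I'll measure its size and call its mechanism probable.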